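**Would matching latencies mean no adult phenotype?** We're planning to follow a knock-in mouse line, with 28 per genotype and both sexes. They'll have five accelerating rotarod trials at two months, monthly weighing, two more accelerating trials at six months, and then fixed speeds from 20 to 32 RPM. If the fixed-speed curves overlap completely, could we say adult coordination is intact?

**Best answer.** Your endpoint comes after several encounters with much the same challenge. Responses tend to fade under those conditions, probably as the subject adapts, so late and first measurements aren't interchangeable. Cell culture has an unexplained example: lung cells given fresh chromate for weeks can end up with far less chromium inside than after a single day.

For your mice, those seven accelerating trials are lessons. A clumsy mutant that can still learn may close the gap at every speed, and you would dismiss a real phenotype. Giving controls the same lessons doesn't cancel this, because genotypes can benefit unequally. The evidence is thin, and how long masking lasts is uncertain, but don't count on four months erasing it.

You could say that mice with seven previous accelerating trials showed no detectable difference, and that a compensated deficit remains possible. For a stronger claim, set aside littermates now and make the six-month fixed-speed test their first time on the rod. If you can't, add two rapid-reversal trials at six months, close to the familiar test so that ageing can't explain a discrepancy.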